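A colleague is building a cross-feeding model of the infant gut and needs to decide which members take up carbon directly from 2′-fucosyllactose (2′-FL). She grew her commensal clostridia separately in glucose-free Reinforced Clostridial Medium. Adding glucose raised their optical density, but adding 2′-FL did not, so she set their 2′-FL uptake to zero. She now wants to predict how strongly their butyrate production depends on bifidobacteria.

A growth curve describes a strain in a particular medium. Clostridia that appear indifferent to 2′-FL in Reinforced Clostridial Medium can consume it in yeast-Casitone medium. Her glucose results offer no protection, since 2′-FL needs additional enzymes or transporters. Any false zero would build into the model the very dependence she hopes to estimate.

She should first search each genome for a GH95 fucosidase. A secretion signal on that enzyme, or an accompanying fucosyllactose transporter with its binding protein, makes the zero suspect. Intracellular GH95 without the transporter does not.

She should then grow the unresolved strains for 48 hours in both media with 1% 2′-FL, giving each medium no-sugar, glucose and uninoculated controls and a known user. Thin-layer chromatography of the supernatants will show whether the sugar disappears. Loss accompanied by extra growth or acids in either medium establishes use.

Meanwhile, she should run the model with uptake both allowed and blocked. The medium effect is documented only narrowly, so her strains may remain negative, and consumption in culture would not establish consumption in an infant.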